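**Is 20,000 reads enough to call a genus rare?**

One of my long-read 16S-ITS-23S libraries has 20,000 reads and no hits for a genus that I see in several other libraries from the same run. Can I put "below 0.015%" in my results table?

No. This technique can completely miss a genus at 10% abundance or higher while finding it in other libraries. Your figure assumes normal recovery. The real limit is roughly 3/(N × r), and relative recovery r could be nearly zero.

Retest that extract by short-read 16S with different primers, positive controls and extraction blanks. If it is still negative, cite that assay's validated detection limit. Meanwhile, enter "not detected; abundance unknown."

Reports on this problem are mixed, so also sequence a known mixture to check your own setup.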